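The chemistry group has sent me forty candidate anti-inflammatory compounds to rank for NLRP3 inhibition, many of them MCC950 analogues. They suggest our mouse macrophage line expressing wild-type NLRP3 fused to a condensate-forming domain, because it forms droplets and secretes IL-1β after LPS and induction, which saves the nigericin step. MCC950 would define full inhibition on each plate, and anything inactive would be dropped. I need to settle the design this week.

A quick ranking from this line could discard our best analogues, and the reference wells might show no inhibition at all. MCC950 keeps NACHT shut, whereas packing NLRP3 into condensates seems to ease it open. I cannot count on the wild-type binding site or on early dosing to prevent that.

I will therefore do the main ranking on unfused wild-type NLRP3 with LPS and nigericin. The droplet line can be a secondary assay, once I have piloted it.

For the pilot, I will compare 0.1–10 µM MCC950 with 1.5–6 µM CY-09 and 0.1–0.5 µM RRx-001. Compounds go in 30 minutes ahead of LPS and inducer, and I will read IL-1β about 11 hours on, as a percentage of that line's vehicle value. Only doses that leave a trimerized pyrin domain active will count. If MCC950 alone fails and a Walker A mutation abolishes the signal, the line still reports NACHT activity, but needs another reference inhibitor.

The loosening explanation is inferred from drug responses, and I do not know that the analogues will share the problem. Running them in both lines will tell me.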